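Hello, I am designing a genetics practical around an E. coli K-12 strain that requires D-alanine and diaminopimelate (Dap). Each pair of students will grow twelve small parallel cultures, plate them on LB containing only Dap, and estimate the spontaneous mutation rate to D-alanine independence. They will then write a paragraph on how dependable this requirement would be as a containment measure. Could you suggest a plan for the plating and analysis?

A colony appears only when a cell can grow on the particular agar beneath it, so your students will measure the medium along with the strain. Some strains like yours give around ten times more D-alanine-independent colonies on L-form-like (LFL) agar than on LB. An LB-only class could overrate the safeguard.

1. Prepare LFL from equal volumes of 75.2 g/L brain-heart infusion with 20 g/L agar and 200 g/L sucrose with 10 mM MgSO4, autoclaved apart.
2. Have students wash each stationary culture and split it between LB and LFL, both containing 50 µg/mL Dap. Dilutions go on matching plates that also contain 200 µg/mL D-alanine.
3. Schedule recounts at 37°C until totals hold steady.
4. Restreak several colonies on selective and supplemented plates, dropping those that regrow only with D-alanine.
5. Calculate dilution-corrected selective-to-supplemented ratios for each agar. Estimate rates separately by fluctuation analysis, allowing for the fraction plated. Call them apparent rates, since extra colonies need not be mutants.

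Have students report both media and argue their containment paragraph from the higher confirmed frequency.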